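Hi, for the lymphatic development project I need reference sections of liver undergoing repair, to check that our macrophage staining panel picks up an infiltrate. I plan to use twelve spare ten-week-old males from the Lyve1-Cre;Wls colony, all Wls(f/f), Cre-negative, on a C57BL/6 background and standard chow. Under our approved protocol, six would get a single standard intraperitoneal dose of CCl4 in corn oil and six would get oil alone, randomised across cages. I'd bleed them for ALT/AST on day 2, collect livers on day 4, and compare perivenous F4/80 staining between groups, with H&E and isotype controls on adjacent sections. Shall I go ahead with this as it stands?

Your colony is the first thing to consider, because Lyve1-Cre is active in liver sinusoidal endothelium, and endothelial Wnt secretion helps maintain pericentral CYP2E1, the enzyme that activates CCl4. Deleting Wls there could alter both injury and repair. Your mice are Cre-negative, however, so their floxed alleles should function normally. Even if unnoticed germline recombination had removed one copy, the remaining copy would be expected to support enough injury for a staining reference.

Young adult C57BL/6 males on standard chow respond reliably to a standard CCl4 dose. Transaminases peak at around one to two days, so your bleed should still show a clear rise. By day 4, necrotic tissue is being cleared and macrophages are concentrated around the central veins, which suits your purpose.

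F4/80 also labels resident Kupffer cells, so the oil controls will stain, and it won't by itself establish where the cells came from. You only need to show that the panel detects an injury-associated accumulation, and the perivenous comparison with adjacent H&E does that. Corn oil can irritate the peritoneum, but both groups receive it. Damaged tissue can bind antibody nonspecifically, which your isotype sections address, and randomising across cages covers cage effects. Six per group should be ample for a change this conspicuous.

I see no risk here that warrants changing the design, so yes, go ahead as it stands.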